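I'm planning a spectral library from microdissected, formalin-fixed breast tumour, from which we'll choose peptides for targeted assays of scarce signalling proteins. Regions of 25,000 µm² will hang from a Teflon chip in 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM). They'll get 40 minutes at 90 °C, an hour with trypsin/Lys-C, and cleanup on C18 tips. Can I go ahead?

One part of your method was devised for samples sitting against plastic, and yours will be surrounded mostly by air. Precautions tend to travel with a protocol after the hazard has been left behind, and then only their drawbacks count.

In your case the precaution is DDM, and the hazard is adsorption, which is probably minor on so little Teflon. If the detergent costs you identifications, weak signals are the likeliest to disappear. Their absence from the library could lead you to reject perfectly usable assay targets.

That cost is a real possibility. For fixed tissue in hanging droplets, both peptide and protein identifications can be greatest with no DDM and decline as more is added. Neither a small dose nor waiting until after heating reliably avoids it. No one has established why, and some laboratories' experience differs, so test it before building the library.

Make your default 13 µL of 25 mM TEAB in water, as this strength also tends to outperform 100 mM. Process at least five matched regions in it, and five in the same buffer with your 0.1% DDM. Search the groups separately so that shared identifications don't blur the difference. Compare total peptides and those from your intended targets, and build the library in plain buffer unless the detergent shows an advantage.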